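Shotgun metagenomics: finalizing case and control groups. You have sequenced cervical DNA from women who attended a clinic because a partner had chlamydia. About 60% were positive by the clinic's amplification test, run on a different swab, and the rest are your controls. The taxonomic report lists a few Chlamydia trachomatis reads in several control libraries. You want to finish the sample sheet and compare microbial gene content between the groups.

The usual fix is to delete these reads because the diagnostic detects fewer organisms, but that limit applies only to what its swab delivered. At this prevalence, 95% clinical sensitivity leaves about 7% of negatives infected, so most of these women may be missed cases. Run replicate C. trachomatis qPCR on separately extracted specimens, and reclassify those who confirm. Evidence on confirmation rates is thin, so include blanks and women negative by both methods, who should rarely amplify. Suspect contamination if blanks have comparable reads or reads track high-burden neighbors.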